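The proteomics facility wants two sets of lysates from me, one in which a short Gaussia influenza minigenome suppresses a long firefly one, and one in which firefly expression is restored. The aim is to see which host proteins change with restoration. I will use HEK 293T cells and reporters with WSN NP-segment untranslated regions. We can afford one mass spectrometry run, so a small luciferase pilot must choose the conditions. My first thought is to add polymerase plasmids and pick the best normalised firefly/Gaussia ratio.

A quick choice would put the label "restored" on cells making even less firefly, and every protein difference would be interpreted against that wrong label. Extra polymerase with unchanged NP drives raw expression down in these cells, firefly especially, while making the ratio look healthier.

What I need is more PB1, PB2, PA and NP together, because that does bring firefly up. My 96-well pilot will begin with 50 ng of each, plus 50 ng per reporter, and climb through higher doses of all four. I will keep total DNA level with pUC18, run each reporter alone and both together in quadruplicate, and measure at 24 hours.

I can still calculate the co-transfection ratio over the single-transfection ratio, but I will set all four raw readings against baseline before choosing. Recovery may be partial, so I will give the facility the actual fold increase in firefly. The baseline mixture will supply the suppressed lysates, and the four-plasmid dose with the brightest co-transfected firefly will supply the restored ones.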